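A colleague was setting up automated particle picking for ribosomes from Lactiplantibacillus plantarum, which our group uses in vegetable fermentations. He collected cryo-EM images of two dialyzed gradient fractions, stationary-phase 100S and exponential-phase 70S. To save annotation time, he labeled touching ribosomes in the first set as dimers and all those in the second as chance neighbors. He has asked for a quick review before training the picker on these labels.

The negative labels need to be redone. This species carries long-form hibernation promoting factor (HPF), a protein that is itself a dimer. Ribosomes holding it can travel in the 70S band and probably bind vacant ribosomes once collected. Many of his supposed chance neighbors could therefore be authentic 100S particles, and he would be training the picker to reject its target.

He should annotate a subset of both datasets by appearance, regardless of the tube. True partners share a reproducible 30S–30S contact, with some rotation, whereas chance neighbors meet at arbitrary surfaces. If he wants images that are negative throughout, he needs a strain without HPF or its C-terminal domain.

He should then test the picker against hand annotations, and pick manually if it centers poorly or retains monomers. Dimers from both fractions can be classified together with their origins recorded, and pooled if they intermingle.

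This behavior is not established across species, so his own annotations must settle how common the dimers are in this preparation.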